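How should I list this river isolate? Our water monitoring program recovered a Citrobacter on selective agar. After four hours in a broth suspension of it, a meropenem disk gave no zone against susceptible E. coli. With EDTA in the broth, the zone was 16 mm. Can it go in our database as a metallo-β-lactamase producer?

Not yet. At that cell density, a weak chromosomal serine enzyme, like SED-1 in *C. sedlakii*, can exhaust the disk, and EDTA may restore the zone merely by suppressing the bacteria. Evidence for this is sparse, so check directly. Get carbapenem MICs and carbapenemase PCR, then repeat the assay using imipenem and imipenem-relebactam disks with serine and metalloenzyme controls. Recovery with relebactam favors a serine enzyme. Finish inhibitor testing or sequencing before calling it negative, too, because genuine metallo-β-lactamase producers can show low MICs, negative PCR and ceftazidime-avibactam susceptibility.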